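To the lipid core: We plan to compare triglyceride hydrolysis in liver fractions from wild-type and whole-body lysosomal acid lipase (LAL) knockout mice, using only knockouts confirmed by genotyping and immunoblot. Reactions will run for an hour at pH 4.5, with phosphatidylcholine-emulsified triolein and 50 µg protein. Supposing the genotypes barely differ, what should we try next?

An incomplete knockout would be most people's guess, but your two confirmations cover that. We would look at how little of the enzyme's natural environment reaches the tube, since a protein deprived of its usual support can seem feebler than it is. Similarly, a shortened enzyme can be inactive when mixed with its partner after purification, yet work when the two are made together, probably because the partner prevents aggregation.

LAL's support happens to be negatively charged phospholipid. On phosphatidylcholine alone it works poorly while other acid lipases carry on, so knockouts can match wild type and a real deficiency goes unseen.

Keep that emulsion for studying the other lipases, and next try 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate. Assay the same fractions with and without 20 µM Lalistat 2, an LAL inhibitor. The gap should widen, and the inhibitor should barely affect knockouts.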